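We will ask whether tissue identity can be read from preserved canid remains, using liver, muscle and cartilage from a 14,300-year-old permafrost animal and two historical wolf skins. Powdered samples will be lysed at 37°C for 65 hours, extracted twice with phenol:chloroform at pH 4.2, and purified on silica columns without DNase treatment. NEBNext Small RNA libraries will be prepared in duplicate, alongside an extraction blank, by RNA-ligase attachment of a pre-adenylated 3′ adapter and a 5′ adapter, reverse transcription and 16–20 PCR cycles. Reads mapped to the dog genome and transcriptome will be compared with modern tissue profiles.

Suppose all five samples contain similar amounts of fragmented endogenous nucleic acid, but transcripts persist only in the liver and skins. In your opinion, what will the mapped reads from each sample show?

Let's ask what the blank cannot match. It contains no canid DNA, whereas every sample does, and we skip DNase. Could that DNA pass for RNA? Acid phenol removes most DNA, although very short fragments partition imperfectly, and the RNA-ligase steps strongly disfavour double-stranded DNA. Some single-stranded fragments may get through, most visibly where there is no RNA to compete. To fake tissue identity, however, they would have to concentrate in that tissue's expressed genes. Genomic DNA is essentially the same in every tissue, so leakage adds background without supplying that pattern.

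Our modern references also differ in being undegraded. Uneven survival and ligation bias will weaken correlations, but they are unlikely to erase the orders-of-magnitude differences in major tissue markers.

We should therefore see liver reads enriched for exons and the sense strand, with some splice junctions, abundant ribosomal RNA before filtering, and markers such as albumin and apolipoproteins. Both skins should show similar RNA features, with keratins and a best match to modern skin. Muscle and cartilage should give poorer libraries, whose few canid reads scatter across introns and intergenic sequence on both strands, with no convincing tissue match. Those reads may exceed the blank, but they would represent residual DNA.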